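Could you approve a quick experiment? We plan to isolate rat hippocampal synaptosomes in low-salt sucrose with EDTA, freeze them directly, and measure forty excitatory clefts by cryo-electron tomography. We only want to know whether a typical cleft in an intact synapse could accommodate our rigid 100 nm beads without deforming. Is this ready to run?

You are letting a torn-off junction represent a whole one, and surfaces can stay joined while their separation changes. Synaptosomes with only an open postsynaptic patch can have clefts near 40 nm, about 30% above the intact 31 nm, even with a convincing postsynaptic density. Terminals with a sealed postsynaptic compartment stay near 32 nm, which makes them a useful separate control when the exact width matters.

To mislead you, though, the widening would have to carry the gap past the size of your bead. At 100 nm, the bead is more than twice either width, and correcting an overestimate would only exclude it more firmly. Collect your forty clefts as planned.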